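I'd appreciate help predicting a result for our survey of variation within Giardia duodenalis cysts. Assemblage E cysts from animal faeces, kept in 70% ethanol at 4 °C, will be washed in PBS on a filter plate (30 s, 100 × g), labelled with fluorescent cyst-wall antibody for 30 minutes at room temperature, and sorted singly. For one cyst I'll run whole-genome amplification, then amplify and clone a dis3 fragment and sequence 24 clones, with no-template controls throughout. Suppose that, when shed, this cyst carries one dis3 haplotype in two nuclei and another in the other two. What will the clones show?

I first want to know whether all four nuclei will reach the amplification tube. To appear uniform through damage, this cyst would have to lose every usable copy of one haplotype, from both of its nuclei, while retaining the other. Cold 70% ethanol suppresses nucleases and preserves DNA well, and the cyst wall keeps the nuclei together. A 30-second spin at 100 × g and half an hour of staining are mild. Antibody labelling doesn't prove that the contents are intact, but a badly degraded cyst would more likely fail to amplify altogether. I see little reason to expect selective loss.

Next I consider uneven whole-genome amplification. A mature cyst holds about 16 genome copies, so each haplotype starts with roughly eight templates. With adequate lysis, that makes complete dropout much less likely than in a diploid cell, although the ratio can drift. Even at an 80:20 skew, the chance of missing the rarer haplotype in 24 clones is only about 0.5%.

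Finally, copying errors or chimeras could alter a few clones, but they would not erase the two main sequences.

I expect the clones to show both haplotypes, provided that they differ within your fragment, at roughly 12 clones each. Sampling alone would commonly give anything from 8:16 to 16:8, and amplification bias may widen that. There may also be a few singleton variants, which I would not count as extra haplotypes without confirmation. The no-template controls should be negative.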